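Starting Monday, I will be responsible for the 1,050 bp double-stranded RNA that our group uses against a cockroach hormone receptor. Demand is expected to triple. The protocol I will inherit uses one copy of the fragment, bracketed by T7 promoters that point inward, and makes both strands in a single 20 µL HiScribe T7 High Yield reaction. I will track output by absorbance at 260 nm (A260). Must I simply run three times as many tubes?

Promoter direction strongly affects duplex yield in one-tube T7 reactions like ours. Outward-pointing promoters with a target copy apiece give approximately three to seven times what the inward pair gives, so a new template should cover the demand.

My construct will have a 225 bp spacer in the middle and a T7 promoter heading away on either side. Beyond each go the fragment and three terminators (T7, rrnB T1, T7) facing the oncoming polymerase. I must keep the fragments in matching orientation, since a mirrored design would make only one kind of strand. Once I have confirmed both copies in the clone, I will linearize through the backbone.

I will give 250 fmol of template two hours at 37°C, then 20 minutes with 2 U of TURBO DNase. RNase T1 will remove the unpaired tails before purification. Micrograms will come from A260 × 46.52 × dilution factor × volume in mL, and a native gel will reveal any short duplexes. My first job is to order that construct.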